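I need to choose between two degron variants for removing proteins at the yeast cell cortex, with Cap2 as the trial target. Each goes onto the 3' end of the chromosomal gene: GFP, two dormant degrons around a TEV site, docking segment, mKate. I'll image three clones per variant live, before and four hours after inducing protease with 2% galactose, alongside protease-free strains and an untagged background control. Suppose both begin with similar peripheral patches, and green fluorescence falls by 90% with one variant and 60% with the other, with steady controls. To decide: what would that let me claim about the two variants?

The two degrons stay dormant while they are buried within the fusion. Galactose induces TEV protease, which is recruited by the docking segment and cuts between them. That exposes a C-terminal degron on the Cap2-GFP fragment and an N-terminal degron on the mKate fragment, sending each to the proteasome. Green therefore follows the piece containing the target, and red follows the released piece.

Could green disappear while Cap2 stays at the cortex? That would be a real risk if the cut separated GFP from Cap2, but here GFP lies on the Cap2 side, so cleavage alone leaves the patches green. The proteasome would have to destroy GFP and then release Cap2 intact. It generally works processively, and GFP is itself hard to unfold, so there is little reason to expect that. Because the chromosomal gene is tagged, green also represents the cell's own supply of Cap2 in a haploid strain.

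The steady protease-free strains argue against bleaching or the sugar change causing the loss, and the untagged strain sets the background. Similar starting patches indicate that both fusions begin at comparable levels and localise properly. Provided the three clones agree, a gap of 90% versus 60% is well beyond ordinary imaging scatter.

I could claim that both variants give protease-dependent depletion of Cap2, a cortical protein, and that the first depletes it more completely by four hours. It leaves about 10% of the starting signal against about 40%, or roughly fourfold less. That describes the extent of depletion for this target at this time point, since a single interval doesn't give a half-life. I would take the 90% variant forward for the other cortical proteins.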